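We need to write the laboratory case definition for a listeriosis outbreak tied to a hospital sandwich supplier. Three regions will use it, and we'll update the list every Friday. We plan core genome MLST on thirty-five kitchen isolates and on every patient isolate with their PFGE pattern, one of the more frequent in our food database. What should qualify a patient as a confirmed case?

Your definition will be screening candidates from a common type, so it has to reject near relatives as well as distant ones. That is hard to do by measuring differences. A total mixes the few changes that identify a branch with the many peculiar to individuals, and the totals for members and nonmembers can overlap.

For you, a patient infected by some other food might be nearer to a kitchen isolate than two kitchen isolates are to each other. Wording such as "within seven alleles" or "in the same UPGMA cluster" could confirm that patient. A late false case could even suggest that the supplier's controls had failed.

Make descent the criterion, in two tiers. A provisional case falls within the clade containing the kitchen isolates and epidemiologically linked patients, on an outgroup-rooted neighbor-joining tree built from combined assembly-based and assembly-free calls. A confirmed case also belongs to that clade by whole-genome MLST or SNP analysis, and has been reviewed against exposure and traceback evidence. Allow no exemption for small distances, though you should report them.

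Keep known unrelated PFGE matches in every Friday's tree to check that they stay outside. For each excluded patient, record the variants that distinguish the isolate from all members, and inspect the reads whenever the methods disagree.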